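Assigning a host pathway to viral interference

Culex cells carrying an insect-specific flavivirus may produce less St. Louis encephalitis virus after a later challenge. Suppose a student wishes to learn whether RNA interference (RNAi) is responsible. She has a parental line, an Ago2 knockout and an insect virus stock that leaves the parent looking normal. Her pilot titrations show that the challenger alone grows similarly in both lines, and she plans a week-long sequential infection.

Most people would first pre-infect both lines, challenge equal numbers of cells, and declare Ago2 dispensable if suppression persisted. However, a virus tolerated by the parent may devastate cells without RNAi. Where healthy cells might lower challenger yield about tenfold, dying cells can lower it by several orders of magnitude, hiding any loss of normal exclusion. Equal starting numbers offer no safeguard against later deterioration, and the pilot did not test the first virus at all.

A sound design proceeds as follows.

1. Base the main experiments on RNAi-competent cells.
2. Establish whether each line tolerates the first virus alone until the final harvest. Injury may begin on days three to four and be severe by day seven.
3. Pair microscopy with MTT, which reflects cell number and metabolism. For each line, compute 100 × infected signal / mock signal. This measurement decides whether the knockout comparison can be interpreted.
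4. Include persistent infections, passaged to normal growth, normal appearance and stable titres. Allow 10–30 passages, which Ago2 knockouts may not survive. Because virus output also falls, this comparison does not isolate injury.
5. Equalise densities at challenge and tabulate log10(challenge-only titre / pre-infected titre) with viability. Mark values near the detection limit.
6. Use an unrelated challenger as well. Suppression restricted to injured cultures points to a nonspecific cause, although healthy cells sometimes exclude unrelated viruses.
7. In competent cells, compare first viruses that do and do not share sequence with the challenger. RNAi may add severalfold suppression. Confirm that the gain disappears with an unmatched challenger and that 21-nucleotide RNAs cover both strands of the shared region.

Stronger suppression in a less viable knockout is probably cytopathic and shows neither that Ago2 opposes exclusion nor that it is unnecessary. The supporting evidence is correlational and covers very few viruses, so each laboratory should measure these effects in its own cultures.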